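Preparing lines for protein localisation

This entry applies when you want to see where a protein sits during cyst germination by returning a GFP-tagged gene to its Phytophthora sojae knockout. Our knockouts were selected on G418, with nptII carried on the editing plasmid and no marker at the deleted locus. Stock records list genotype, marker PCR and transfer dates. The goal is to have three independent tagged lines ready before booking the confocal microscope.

Select on G418 again, but only in a knockout that has lost all resistance and detectable nptII transcript. Fresh nptII works in such lines, so a positive marker PCR is no obstacle.

1. Start drug-free transfers early, because young transformants lose resistance most easily.
2. Exclude anything growing on 50 μg/ml G418, using wild-type and resistant controls. This matters most, since faint resistance produces many false positives.
3. Verify that nptII RT-PCR is negative, with actin and resistant-line controls, because plates can miss residual expression.
4. Demand good drug-free regeneration and no G418 colonies from plasmid-free protoplasts, as reuse has had little testing. Move to oxathiapiprolin selection if background persists.
5. Cotransform fresh nptII and the tagged donor, selecting at the same dose. Include synonymous guide-site changes to prevent recutting.
6. Genotype single-zoospore isolates, because resistance does not prove replacement.
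7. Check the tagged transcript against wild type in germinating cysts, since at some loci most correct replacements are silent. Using first-batch rates, screen 3 ÷ (fraction correctly edited × fraction of those expressing) colonies.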